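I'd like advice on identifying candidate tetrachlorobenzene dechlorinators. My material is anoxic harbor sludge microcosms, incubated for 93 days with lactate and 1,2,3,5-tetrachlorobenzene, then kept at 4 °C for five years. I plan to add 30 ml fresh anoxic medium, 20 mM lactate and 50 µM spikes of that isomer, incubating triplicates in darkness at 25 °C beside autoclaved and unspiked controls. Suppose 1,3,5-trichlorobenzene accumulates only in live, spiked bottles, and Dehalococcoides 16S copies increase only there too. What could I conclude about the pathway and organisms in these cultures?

We can begin by drawing the ring. In 1,2,3,5-tetrachlorobenzene, the chlorine at position 2 has a chlorine on each side, and removing it gives 1,3,5-trichlorobenzene. Removing any other gives the 1,2,4 or 1,2,3 isomer, so the product identifies the step.

Could five years in the cold have killed the organisms? It may have killed many, but even a thousandfold loss takes only ten doublings to recover, or roughly three to six weeks at a few days each. More decisively, our supposed result has product forming and gene copies rising in live, spiked bottles. Dead cells cannot multiply, and leftover DNA or product would also appear in the unspiked bottles. Storage could lengthen the lag or change which strains survive, but it doesn't undermine this positive result.

Now we check whether the amounts fit. A 50 µM spike in about 30 ml is 1.5 µmol, needing 1.5 µmol of hydrogen. We supply 600 µmol of lactate, so even if methanogens and sulfate reducers take most of it, there should be enough donor. At a rough yield of ten to a hundred million cells per micromole of chloride released, each spike supports around a million or a few million cells per ml. That is readily measured by qPCR against a modest starting population. Some substrate will be sorbed or undissolved, which slows conversion and complicates the mass balance without changing the product's identity.

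We can conclude that the revived cultures biologically remove the doubly flanked chlorine, converting 1,2,3,5-tetrachlorobenzene to 1,3,5-trichlorobenzene. Because Dehalococcoides grows only with that substrate, and is known to depend on organohalide respiration, it is a strong candidate for carrying out the step, probably using hydrogen from lactate fermenters. We haven't shown that it acts alone, identified its dehalogenase, or established that it dominated the original sludge. Further transfers and dehalogenase gene expression would tighten that assignment.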